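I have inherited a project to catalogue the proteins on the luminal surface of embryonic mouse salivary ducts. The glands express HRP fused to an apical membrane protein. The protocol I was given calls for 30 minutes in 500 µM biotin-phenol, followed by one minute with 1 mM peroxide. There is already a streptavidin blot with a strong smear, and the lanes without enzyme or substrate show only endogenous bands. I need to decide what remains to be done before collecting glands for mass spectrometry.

That smear arises because HRP makes radicals, which attach biotin wherever they finally react. When too many are made, they probably saturate nearby targets and travel onward, so basement membrane micrometres away can carry most of the label. My controls cannot exclude this, since distant labelling also needs enzyme and substrate.

So I need images first. I'll co-stain bait and biotin and measure the separation of their peaks from lumen to basement membrane. Then I'll try 500, 50, 40, 20 and 10 µM substrate with timing and peroxide unchanged. I mustn't stop at a tenfold dilution, which may still be excessive.

For each cell I'll calculate R = (apical intensity − background) / (matrix intensity − background). I want high R, overlapping peaks and a signal I can detect every time. Quenching at 15 seconds is my fallback.

These doses come from limited imaging in fly tissue, so my own pictures must decide. If I switch from intact glands to slices, or move HRP to another compartment, I'll titrate again before collecting.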